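Can a sample pass inspection and still have lost the property you need? Cellular uptake vesicles can be flattened into membranes for studying viral fusion. Freeze them beforehand, and virus may dock normally yet never fuse, possibly because the membrane forms badly. The general point is that functions in one preparation differ in their tolerance of temperature.

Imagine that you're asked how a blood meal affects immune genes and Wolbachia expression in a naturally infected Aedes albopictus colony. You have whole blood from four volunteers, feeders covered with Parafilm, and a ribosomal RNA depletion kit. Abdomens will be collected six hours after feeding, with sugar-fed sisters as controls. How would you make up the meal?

Many of you would inactivate the plasma by habit, and whenever we heat something meant to represent nature, we risk keeping its substance while losing its more delicate activities. Feeding corresponds to docking here, since it goes ahead regardless. The response in the abdomen corresponds to fusion, and you would underestimate it. The remedy differs, though, as plasma may be promptly frozen.

That heating step is a treatment. Evidence from a single population indicates that it changes hundreds of host genes at six hours, immune genes included, and removes the increase in Wolbachia transcripts. So divide each volunteer's plasma, heating one portion at 56°C for 30 minutes and sparing the other. Add equal volumes of the same washed red cells, and run both meals with the sugar group. Only the unheated meal supports a statement about blood feeding.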